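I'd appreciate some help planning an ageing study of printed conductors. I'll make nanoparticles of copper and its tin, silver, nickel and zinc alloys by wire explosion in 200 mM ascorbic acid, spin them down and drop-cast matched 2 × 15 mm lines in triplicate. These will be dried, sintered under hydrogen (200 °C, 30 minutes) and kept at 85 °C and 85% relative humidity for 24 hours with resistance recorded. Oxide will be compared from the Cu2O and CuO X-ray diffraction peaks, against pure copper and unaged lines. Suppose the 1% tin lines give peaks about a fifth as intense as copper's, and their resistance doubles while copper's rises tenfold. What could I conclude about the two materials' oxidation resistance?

Diffraction peaks report only crystalline oxide, and tin can form an amorphous oxide at these temperatures, so the alloy could contain some that you don't see. To overturn your comparison, though, the hidden material would have to make up most of a fivefold gap.

Tin at 1% can supply very little oxide itself, so nearly all of it would have to be amorphous copper oxide. Copper aged in warm, humid air normally forms Cu2O that diffracts, with any disordered surface film being thin. More decisively, your resistance measurement doesn't depend on crystallinity. Amorphous oxide would still consume metal and narrow the necks between particles, so an equally oxidised alloy should also lose much of its conductance. Instead, the tin lines keep about half of theirs, while copper keeps a tenth. The two measurements agree, and hidden oxide is not a plausible explanation for the difference.

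Provided the gap is consistent across your triplicates, you can conclude that the 1% tin lines resist oxidation substantially better than pure copper over 24 hours at 85 °C and 85% relative humidity. The doubling of resistance shows that they still degrade, so the protection is partial. Report the two results as measured, relative to the unaged lines: about one fifth of the crystalline copper oxide signal, and a twofold rather than tenfold rise in resistance. Neither ratio is an exact ratio of oxidation rates.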